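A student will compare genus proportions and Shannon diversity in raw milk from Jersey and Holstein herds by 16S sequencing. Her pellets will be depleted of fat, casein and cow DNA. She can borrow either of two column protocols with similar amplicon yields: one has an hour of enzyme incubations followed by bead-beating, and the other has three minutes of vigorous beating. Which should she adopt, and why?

Model answer: Host DNA is the usual worry with milk, but it will already have been depleted under either protocol.

More important is that both must retrieve something from compartments of unequal strength. Wherever access varies, the least accessible targets appear least abundant. In tadpole tails, for instance, RNA in the notochord stains well through a fresh cut and poorly after healing, so resealing imitates a fall in expression.

Here, a bacterium that survives beating resembles the sealed tail: its DNA is present but unreported. Other cells supply enough template to keep yields high. The student could therefore understate diversity and miss a breed difference involving the resistant organisms. Empirically, beating alone can give lower Staphylococcus and Streptococcus shares and lower Shannon diversity, probably because enzymes weaken walls that beads leave whole.

She should start with the first protocol, using lysozyme plus mutanolysin at 37 °C and then proteinase K at 55 °C. Thirty minutes each is enough. As other laboratories' findings are inconsistent, she should confirm the difference on replicate portions of one milk. She should also compare gentle and hard beating on a whole-cell mock community of staphylococci, streptococci, Gram-negatives and Corynebacterium. Greater force does not guarantee accuracy, so the setting to adopt is the one that best recovers the known proportions.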